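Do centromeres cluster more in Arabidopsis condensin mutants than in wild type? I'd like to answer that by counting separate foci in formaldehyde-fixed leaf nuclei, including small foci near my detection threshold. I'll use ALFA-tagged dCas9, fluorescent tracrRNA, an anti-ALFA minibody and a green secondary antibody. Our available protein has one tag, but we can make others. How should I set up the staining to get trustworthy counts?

Most people would first move to three tags and add flexible linkers. Yet three give no measurable gain over one, and GGGGS linkers make no detectable difference to six N-terminal tags. Any faint foci you miss will then masquerade as clustering.

The substantial gain comes between three and twelve tags, where signal relative to tracrRNA rises almost in step with number. Put six on each terminus for roughly five times your present relative signal. Leave the linkers in, as nobody can yet vouch for this construct without them. Twelve on each terminus appears dimmer and hazier on visual inspection alone, for unresolved reasons.

Before scoring, stain wild type with equimolar, gel-checked 3+3 and 6+6 proteins, plus a no-guide control. Use Atto550 tracrRNA, 1:500 minibody and 1:100 anti-rabbit Alexa 488, giving each antibody one hour at 37°C. Measure both colours and background separately at fixed exposures.

A ratio driven by declining red calls for re-purification or 3+3. If green about doubles while red and background hold, count both genotypes with 6+6 and one threshold.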